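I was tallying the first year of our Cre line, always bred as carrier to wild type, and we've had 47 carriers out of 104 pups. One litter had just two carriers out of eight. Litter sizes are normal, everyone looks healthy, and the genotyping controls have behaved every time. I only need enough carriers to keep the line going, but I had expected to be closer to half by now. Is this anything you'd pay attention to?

No, this is normal Mendelian transmission. With 104 pups you'd expect 52 carriers, give or take about five, and anything from roughly 42 to 62 is ordinary sampling variation. Your 47 is well inside that range. Two or fewer carriers out of eight turns up in about one litter in seven, so you would expect to see a litter like that over a year.

Keep breeding carrier to wild type as you are. Two or three pairs are usually enough for maintenance, and setting up replacements by about six months of age, with a spare carrier male in reserve, protects you against the occasional thin litter.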